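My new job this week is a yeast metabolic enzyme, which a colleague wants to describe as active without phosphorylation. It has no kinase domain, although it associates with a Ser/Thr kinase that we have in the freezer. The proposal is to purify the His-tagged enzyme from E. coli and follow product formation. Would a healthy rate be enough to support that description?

A quick yes could credit the bare enzyme with work that depends on phosphate. The ligase SINA2, no kinase itself, is already phosphorylated when purified from E. coli, and stripping it sharply reduces its activity. I cannot tell yet whether our enzyme is similar.

I will compare phospho-Ser/Thr signal and rate in equal amounts of original, mock-treated, lambda phosphatase-treated and rephosphorylated enzyme, clearing the phosphatase before adding kinase and ATP. If both readings sink and then rebound, I will tell my colleague to write that phosphorylation supports activity.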